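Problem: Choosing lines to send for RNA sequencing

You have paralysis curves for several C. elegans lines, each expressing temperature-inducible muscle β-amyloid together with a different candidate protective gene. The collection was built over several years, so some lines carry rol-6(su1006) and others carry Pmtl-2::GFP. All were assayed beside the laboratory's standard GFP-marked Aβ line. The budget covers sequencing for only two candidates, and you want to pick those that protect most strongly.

Sort the lines by marker before ranking them. Although Rollers already move abnormally, they become paralyzed later than intestinal GFP animals with the same Aβ construct. Choosing the two slowest lines could therefore spend the budget on inactive genes in Roller strains and exclude a useful gene in a GFP strain.

1. Assign each candidate a reference that shares its marker and temperature-sensitive smg-1 background and expresses wild-type Aβ without the added gene. This step matters most. Your standard line can serve the GFP candidates, but the others need a Roller Aβ line. Rollers lacking Aβ cannot show when Aβ paralysis should occur.
2. Keep existing comparisons that meet this requirement, and repeat the rest with the proper reference alongside.
3. Pilot the timing for each marker. Raise synchronized third-stage larvae from 16°C to 25°C, then inspect them at two-hour intervals beginning at 12 to 18 hours. Use the early start for GFP lines.
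4. Collect at least three runs, each using three populations per genotype that together exceed 100 worms.
5. Read the time to half paralysis, T50, from a plot of the fraction not paralyzed. For each run, compute delay = T50(candidate) − T50(same-marker reference). Shortlist lines with large, repeatable delays.
6. Immunoblot samples taken about 24 hours after warming. Total the monomer and oligomer signal in each lane, normalize to loading, and flag candidates whose delay could reflect low Aβ expression.
7. Where possible, confirm the finalists in independent pairs with the other marker. The delay should remain positive. Sequence each finalist alongside its own reference.

Do not salvage the old ranking by deducting a fixed number of hours from every Roller. The evidence for the Roller delay is limited, its cause is unknown, and copy number or integration site may contribute. You can measure T50(Roller) − T50(GFP) for one construct, but that value cannot correct other lines.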